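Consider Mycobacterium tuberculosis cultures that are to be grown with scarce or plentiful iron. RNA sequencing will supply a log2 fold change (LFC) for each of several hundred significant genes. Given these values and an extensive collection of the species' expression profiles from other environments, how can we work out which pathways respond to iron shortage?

Each LFC partly reflects the gene's general variability, so enrichment leans toward habitually variable pathways. Estimate that variability, T, as the collection's log-expression standard deviation corrected for mean expression. If T correlates positively with |LFC|, write

log10|LFC| = f(log10 T) + e.

Fitting f by LOESS for each direction leaves e, the part T doesn't predict. With m the direction's mean fit, one workable score is sign(LFC) × (10^e + 10^m). Removing a trend doesn't demonstrate greater accuracy. Therefore, report enrichment on both score and LFC, testing gains independently without treating losses as refuted.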